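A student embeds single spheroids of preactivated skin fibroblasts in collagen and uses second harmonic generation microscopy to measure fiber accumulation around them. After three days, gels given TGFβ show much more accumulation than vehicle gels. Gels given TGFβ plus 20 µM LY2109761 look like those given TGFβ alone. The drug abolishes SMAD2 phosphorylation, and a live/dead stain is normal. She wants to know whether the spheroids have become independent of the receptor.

Question 1. What would a quick verdict of receptor independence get wrong?

It would credit the cells with activity that the drug may be causing. The response to LY2109761 can be U-shaped, with remodeling suppressed at about 2 µM and stimulated at 20 µM through MEK–ERK. SMAD is silent and cells survive at both doses, so her checks cannot tell the two apart. Viewing the fibers with a different microscope does not change this biology.

Question 2. Which experiment should she do next?

She should measure fiber accumulation across doses, with and without TGFβ. A suitable series is 0.25, 0.74, 2.2, 6.7 and 20 µM, given 90 minutes ahead of the cytokine. All gels need equal DMSO, at most 0.2%. She should repeat the vehicle and TGFβ-only groups to confirm their separation, and image a fixed, cell-free region beside each spheroid at 72 hours.

For each dose she calculates (T − D)/(T − C), where T, D and C are the signals for TGFβ, TGFβ with drug, and vehicle. She should examine the points before fitting a curve. Inhibition that rises and then collapses shows a rebound, and accumulation above vehicle with inhibitor alone shows stimulation by the drug.

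Question 3. How should she choose a dose and interpret the outcome?

She should measure phospho-ERK against total ERK, together with SMAD activity and death, and adopt the lowest dose that blocks SMAD and accumulation without raising ERK activity or killing cells. Suppression there supports receptor dependence.

She can then ask whether nontoxic PD0325901, a MEK inhibitor, removes the high-dose activity. This cannot replace the titration, because MEK inhibition also blocks TGFβ-driven remodeling. The mechanistic evidence is limited and the presumed off-target is unknown, so she should rely on the dose range she finds in her own spheroids.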